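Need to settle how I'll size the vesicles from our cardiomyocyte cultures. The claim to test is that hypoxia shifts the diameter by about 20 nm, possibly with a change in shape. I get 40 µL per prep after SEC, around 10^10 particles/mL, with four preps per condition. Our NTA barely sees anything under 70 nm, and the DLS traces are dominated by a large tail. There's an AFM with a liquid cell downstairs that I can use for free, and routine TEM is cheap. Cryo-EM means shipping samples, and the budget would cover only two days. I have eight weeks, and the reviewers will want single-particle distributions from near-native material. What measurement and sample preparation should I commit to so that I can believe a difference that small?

Commit to AFM in liquid on unfixed vesicles attached to poly-L-lysine, and reserve cryo-EM for confirming size and judging shape. Your samples are too dilute for two cryo days to reliably yield eight good distributions, and routine TEM distorts vesicles by drying.

1. Spend two weeks optimizing on spare material. Coat freshly cleaved mica with 0.01% poly-L-lysine for 30 minutes and rinse well. For covalent anchoring, add 0.2% glutaraldehyde for 30 minutes and rinse again. Prefer this to EDC/NHS on carboxyl/methyl thiol layers, which may flatten or lose large vesicles and hide your shift. Apply 5 to 10 µL of sample in amine-free buffer for 30 to 60 minutes in a humid chamber, then add filtered PBS without letting it dry. Reserve 20 µL per prep for cryo-EM.
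2. Use force-controlled imaging at 100 to 150 pN with a cantilever near 0.1 N/m. Find particles in 5 µm scans, then measure at about 4 nm per pixel.
3. In weeks three to six, measure 200 to 300 vesicles per prep. Run both conditions blinded in each session, with identical storage histories, a height standard and a processed medium blank.
4. Fit each vesicle as a spherical cap, correct for the tip, and report the diameter of a sphere with equal membrane area. Height alone would confuse softer vesicles with smaller ones.
5. Compare prep medians, paired if the cultures were split, and report the confidence interval. With four independent preps per condition, detecting 20 nm at 80% power requires a between-prep standard deviation of about 8 nm or less. Add preps if yours is larger.
6. Book cryo-EM for week six or seven. Use lacey grids with ultrathin continuous carbon and repeated sample application to raise counts, and ask for a test grid early. Base any shape claim on these images, since adsorption flattens vesicles. Check that large vesicles seen here also appear by AFM, because no geometric correction repairs rupture or selective capture.

Before starting, split one prep across three days. Medians agreeing within about 5 nm show that the measurement is precise enough. If capture stays poor, concentrate larger preps toward 10^11 to 10^12 particles/mL and make cryo-EM primary, with about 100 vesicles from each.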